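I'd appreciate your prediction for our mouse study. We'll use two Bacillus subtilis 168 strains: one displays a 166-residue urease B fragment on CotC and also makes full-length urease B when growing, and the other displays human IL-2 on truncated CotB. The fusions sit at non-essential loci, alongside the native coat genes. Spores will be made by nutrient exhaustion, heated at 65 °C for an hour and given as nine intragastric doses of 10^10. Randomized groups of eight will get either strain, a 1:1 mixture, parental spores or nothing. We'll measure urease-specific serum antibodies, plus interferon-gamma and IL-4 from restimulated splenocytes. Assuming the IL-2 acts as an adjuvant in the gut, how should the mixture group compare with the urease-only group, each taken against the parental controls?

I'd expect the mixture to give the stronger urease-specific cellular response, seen most clearly as more interferon-gamma from restimulated splenocytes. The urease-only group should sit closer to the parental controls. IL-4 will probably change less, and I'm less confident that serum antibodies will rise.

Spores deliver antigen through the gut, but responses to antigen given by that route tend to be modest without an adjuvant. Human IL-2 works on mouse receptors, so, on your assumption, it should expand the T cells that have just encountered urease. That should show up most directly in the recall assay, whereas antibody also depends on enough intact antigen reaching B cells. At a fixed total dose, the mixture contains half as many urease spores, but a working adjuvant should outweigh a twofold difference over nine doses.

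I did wonder whether the fusions could alter the coat enough to make the parental spores a poor comparator. They would have to change survival or germination substantially, though. CotB and CotC are outer coat proteins that contribute little to resistance, the native copies remain, and every preparation goes through the same heating. Both groups you're comparing also receive the same urease strain, and a subtly different coat wouldn't itself create urease-specific memory.

I'd therefore keep the parental spores as your baseline and read higher interferon-gamma with little change in IL-4 as a Th1-leaning adjuvant effect.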